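# Controlling bacterial contamination in stellate cell isolations from CDAHFD mice

Without antibiotics, hepatic stellate cell preparations from mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) are consistently contaminated with bacteria, even when the same sterile precautions keep preparations from chow-fed mice clean. Using your usual buffers can therefore cost you the cells from animals that took months to prepare. Adding antibiotics during isolation reduces the contamination.

1. Filter-sterilize the enzyme solution and sterilize the perfusion line as precautions against introducing bacteria.
2. Run the initial EGTA perfusion without antibiotics.
3. Add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to the digestion, wash, gradient, sorting and staining buffers. Whether every buffer needs them is not established.
4. Give any chow preparations used for experimental comparison the same antibiotics, because effects on the cells are not established.
5. Inspect the final cells for bacteria and check cultures daily, since the treatment does not guarantee sterility.

The source of the bacteria is unsettled. CDAHFD livers contain more bacterial DNA than chow livers, so one possible explanation is that gut bacteria reach the liver before isolation. However, that DNA could come from dead bacteria, with live ones entering during the procedure, which uses more digestion enzyme for CDAHFD livers. Liver 16S qPCR cannot distinguish these explanations.

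To omit antibiotics, first pilot antibiotic-free isolations from several diseased and chow mice. Aseptically tie off and remove a small lobe before perfusion. On blood agar, plate its homogenate, enzyme buffer from the tubing outlet and a saline handling blank. Culture the final cells without antibiotics for a week, inspecting them microscopically. If the blank grows, repeat. Liver growth well above chow indicates live tissue bacteria, so use antibiotics. Buffer growth implicates reagents or tubing, so resterilize and repeat. Contaminated cells alone leave the source unknown, so use antibiotics.

The problem is known in male C57BL/6 mice from one supplier, in one facility and on one CDAHFD formulation, mostly after 9–15 weeks of feeding. Whether it extends to other facilities, females, other fibrosis models or human liver is not established. Ordinary sterile technique remains right for standalone isolations from healthy chow-fed mice at their usual enzyme dose. Liver that you fix or freeze immediately, or sample aseptically to grow its bacteria, needs no antibiotics.

For another mouse fibrosis model, run the pilot before changing your buffers. For CDAHFD isolations, include the antibiotics from the first mouse, unless your pilot's plates and cells all stay clean, in which case keep the pilot's exact sterile precautions and monitor.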